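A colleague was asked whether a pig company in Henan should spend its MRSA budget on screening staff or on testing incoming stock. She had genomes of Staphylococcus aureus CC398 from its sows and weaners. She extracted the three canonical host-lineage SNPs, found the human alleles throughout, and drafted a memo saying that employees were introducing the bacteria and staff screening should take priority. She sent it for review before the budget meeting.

Hold the memo until these isolates have been placed in a tree containing Chinese animal genomes. The human alleles only exclude the livestock lineage common in Europe and North America. China has its own decades-old animal-adapted clade, including pig MRSA, with those same alleles. The company could spend its budget on staff while the bacteria circulate among pigs.

Build a recombination-masked core-genome tree with international references and regional animal, worker and patient isolates. Include methicillin-susceptible ones, since they make up most of that clade. Then map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Supported clustering with the regional animal isolates, together with an absent or incomplete immune evasion cluster, indicates livestock ancestry. Look for tet(L) as corroboration, because tet(M) is the usual marker of the classic lineage. That result would remove the memo's argument for targeting staff, although implicating incoming stock would still require sampling suppliers. Clustering with human isolates and retained immune evasion genes would make human introduction worth pursuing. Report any other placement as unresolved.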